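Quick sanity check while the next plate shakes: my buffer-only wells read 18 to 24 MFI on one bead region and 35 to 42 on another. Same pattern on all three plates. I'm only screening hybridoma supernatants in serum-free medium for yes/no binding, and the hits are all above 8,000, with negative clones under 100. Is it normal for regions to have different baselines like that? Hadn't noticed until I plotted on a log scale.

Yes, that's normal. Each region contains a different mix of classification dyes, which can contribute slightly different background in the reporter channel. The protein coupled to each region also affects how much detection antibody sticks. Seeing the same pattern on all three plates is just what you'd expect from a stable property of the beads.

The log scale makes it look bigger than it is, because a step from 20 to 40 takes up as much room as one from 4,000 to 8,000. Your offset is only about 20 MFI, while your weakest hits are more than 80 times your highest negatives, so it can't change any calls.

Carry on with the next plate as planned. For a yes/no screen you don't need to subtract background, and a single cutoff around 500 MFI would serve both regions. If a later clone lands between your negatives and hits, retest it after a few more days of growth, since it may just be a sparse well.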